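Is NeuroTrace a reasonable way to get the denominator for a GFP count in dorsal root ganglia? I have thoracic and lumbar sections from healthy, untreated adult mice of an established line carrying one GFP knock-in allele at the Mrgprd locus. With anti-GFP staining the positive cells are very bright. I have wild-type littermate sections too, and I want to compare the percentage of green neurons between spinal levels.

NeuroTrace marks ribosomal RNA, so it gives a fair denominator as long as green and nongreen neurons both keep their Nissl substance. That condition can fail after heavy viral expression. Following a large intrathecal dose of AAV9-GFP, for example, some intensely fluorescent neurons lack the stain, and some neurons give way to nodules of satellite cells. People with that material should look through GFP for uncounted neurons and assess tissue damage.

Your GFP comes from a single allele at an endogenous locus in healthy, untreated mice. There is no vector load or virally driven overexpression, and bright antibody staining does not imply either. You can use NeuroTrace in the standard way.

Have someone conceal the spinal levels, then outline stained neurons with visible nuclei while GFP is switched off. Take a single positivity threshold from identically processed wild-type sections. Calculate 100 × positive neurons/outlined neurons for each level in each mouse, and compare thoracic with lumbar values within animals, treating the mouse as the unit of replication.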